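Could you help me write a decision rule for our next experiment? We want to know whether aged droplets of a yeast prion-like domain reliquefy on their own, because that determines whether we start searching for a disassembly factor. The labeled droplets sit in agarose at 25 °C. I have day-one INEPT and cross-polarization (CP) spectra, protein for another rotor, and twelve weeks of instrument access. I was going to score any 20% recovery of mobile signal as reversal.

Change that rule, because your sample could pass it without any solid dissolving. INEPT peaks can become larger and sharper over weeks while solid persists or builds. Most likely, the protein that stays liquid reorients faster and loses less signal during transfer. Here is how I would proceed.

1. **Write down two expectations for aging without reversal.** CP rises and then holds. INEPT sags by perhaps a tenth, then climbs, possibly long after CP has settled. Do not constrain it to decay.

2. **Catch the beginning with your new rotor.** Run both experiments right after packing and at intervals for 48 hours. Rigid material can be there within hours, so do not set initial CP to zero. Fit each slope alone. A mismatch may reflect protein moving at rates that neither experiment detects.

3. **Use all twelve weeks.** Keep acquisition settings fixed and budget about 10% intensity variation between visits. Stay with droplets in agarose, since a bulk phase may stiffen more slowly and show smaller INEPT changes.

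4. **Correct the mobile signal.** This matters most. Measure the transverse relaxation times T2H and T2C at each visit. With total proton and carbon transfer delays tH and tC, the mobile population is approximately proportional to area divided by exp(−tH/T2H − tC/T2C). Log linewidths too, since narrowing and newly visible J splittings suggest faster motion.

5. **Exclude other sources of sharp peaks.** Keep companion samples throughout. Check their supernatants by gel for cleavage products or a darkening intact band, and confirm by microscopy that droplets are still present.

6. **Require agreement.** Consider reversal supported only if corrected INEPT increases and CP decreases, both beyond uncertainty, without proteolysis.

The late rise has limited support, and experience varies between labs. It may be absent where droplets harden all the way through or RNA suppresses aging. Check its size and timing in both of your preparations before deciding on the search.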